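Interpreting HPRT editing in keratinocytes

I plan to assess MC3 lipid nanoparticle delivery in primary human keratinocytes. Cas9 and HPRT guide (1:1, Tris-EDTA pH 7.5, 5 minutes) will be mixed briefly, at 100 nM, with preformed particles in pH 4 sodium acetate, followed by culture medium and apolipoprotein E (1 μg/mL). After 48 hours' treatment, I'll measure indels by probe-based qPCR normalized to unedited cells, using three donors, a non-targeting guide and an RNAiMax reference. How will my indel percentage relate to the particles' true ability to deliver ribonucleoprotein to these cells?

Let's work back from the qPCR. It responds to loss of an intact probe site, which requires Cas9 to arrive, still be active, and cut, and the cell to repair imperfectly. Perfect repair and missed indels lower the number, but should affect the RNAiMax arm similarly. Inactive Cas9 delivered perfectly, however, looks just like no delivery.

So we ask what happens to the protein beforehand. Acetate at pH 4 protonates MC3 and suits RNA cargo, but Cas9 is a large, acid-sensitive protein that can unfold and aggregate there. Bound guide offers some protection, and the exposure is short, but unfolding can occur within seconds to minutes and need not reverse in medium. A small addition of Tris-EDTA won't neutralize the acetate. If half the enzyme were lost, we would see roughly half the editing below saturation, and losses of that order are plausible.

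Would our controls reveal this? The non-targeting guide gives background either way. RNAiMax carries complex that never met acid, so its advantage would mix better cargo with any better delivery.

We should therefore expect the indel percentage to understate the particles' delivery ability, although some editing may survive. To size the loss, we give the complex the same acetate exposure, neutralize it, and compare it with untreated complex by in vitro cleavage and by RNAiMax at a nonsaturating dose. If activity drops, we load nearer pH 6, checking that the cargo still associates with the particles.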